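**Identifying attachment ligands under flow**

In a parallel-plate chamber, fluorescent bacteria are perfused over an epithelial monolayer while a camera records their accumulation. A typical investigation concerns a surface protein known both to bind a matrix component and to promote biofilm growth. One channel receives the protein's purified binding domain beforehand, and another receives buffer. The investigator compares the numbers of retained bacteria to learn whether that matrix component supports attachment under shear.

This comparison assumes that the domain only removes attachment sites. A domain from a biofilm protein may also supply them by pairing with the same protein on passing bacteria. Retention can then look normal although the ligand is covered, even in medium without added zinc.

The decisive channel should therefore receive a different adhesin that recognises the same ligand. Run three more with buffer, the original domain and a related nonbinding domain. Match protein molarities, wash out unbound material, and keep shear constant. Use a strain without redundant adhesins, and measure background with an adhesin-negative derivative.

Express retention as 100 × treated mean / buffer mean, and measure the share of bacteria lying in clusters in the same images. A fall with the second adhesin, absent with the nonbinder, indicates shared ligands. Normal retention with new clusters cannot exclude the ligand.

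Bridging is a tentative explanation drawn from limited static assays. To check it under flow, coat a cell-free channel with the domain and look for capture of adhesin-positive bacteria only.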